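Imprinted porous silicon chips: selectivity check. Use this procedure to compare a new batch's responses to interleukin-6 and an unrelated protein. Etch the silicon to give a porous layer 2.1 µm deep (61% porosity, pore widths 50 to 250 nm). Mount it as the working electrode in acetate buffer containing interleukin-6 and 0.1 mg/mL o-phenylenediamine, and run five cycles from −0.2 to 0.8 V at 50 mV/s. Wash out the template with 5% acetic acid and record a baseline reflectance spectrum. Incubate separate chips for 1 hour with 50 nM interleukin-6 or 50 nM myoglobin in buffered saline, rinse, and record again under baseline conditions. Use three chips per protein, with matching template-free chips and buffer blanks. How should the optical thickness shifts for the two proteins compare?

I first wonder whether the polymer could seal the pores. Poly(o-phenylenediamine) is insulating, so its growth limits itself, typically at roughly 10 nm or less, and five cycles with only about 0.9 mM monomer is mild. Even a 10 nm coating leaves the narrowest pores 30 nm wide, against proteins about 4 nm across. Plugging would need nearly 25 nm per wall, which seems unlikely.

Next I compare transport with the incubation time. Diffusion across 2.1 µm takes seconds at most, although binding slows the filling. Supply from solution is the tighter limit: 50 nM is about 1 µg/mL, and an unstirred hour delivers roughly 0.1 µg/cm². The shifts may therefore be small and short of equilibrium, making ample volume, mixing and stable blanks useful. However, the proteins are similar in size, about 21 and 17 kDa, so delivery is comparable and retention after rinsing should distinguish them.

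I expect a clearly larger increase in optical thickness for interleukin-6 after blank subtraction, with myoglobin close to the template-free response. If the interleukin-6 advantage largely disappears on the template-free chips, I would read the batch as selectively imprinted.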